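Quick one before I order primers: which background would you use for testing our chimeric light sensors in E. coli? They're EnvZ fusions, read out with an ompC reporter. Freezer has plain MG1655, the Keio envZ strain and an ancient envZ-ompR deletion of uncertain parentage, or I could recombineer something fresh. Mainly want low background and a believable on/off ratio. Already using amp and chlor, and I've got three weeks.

Use the Keio envZ strain. It retains OmpR, which your chimeras need, and its kanamycin marker suits your plasmids. MG1655's own EnvZ would mask the response, and the old double deletion lacks OmpR.

Streak for single colonies, order primers flanking envZ, and sequence the upstream junction, since ompR overlaps it. Leave the cassette in. If you need MG1655 specifically, P1 transduce the allele across, which takes about a week.

Run empty vector, wild-type EnvZ and a chimera lacking the phosphoaccepting histidine in both light and dark. Without EnvZ, acetyl phosphate can still activate OmpR, so try glycerol instead of glucose if background is high, and keep osmolarity constant. If your sensors are Cph1-based, remember that they also need ho1 and pcyA to make the chromophore.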